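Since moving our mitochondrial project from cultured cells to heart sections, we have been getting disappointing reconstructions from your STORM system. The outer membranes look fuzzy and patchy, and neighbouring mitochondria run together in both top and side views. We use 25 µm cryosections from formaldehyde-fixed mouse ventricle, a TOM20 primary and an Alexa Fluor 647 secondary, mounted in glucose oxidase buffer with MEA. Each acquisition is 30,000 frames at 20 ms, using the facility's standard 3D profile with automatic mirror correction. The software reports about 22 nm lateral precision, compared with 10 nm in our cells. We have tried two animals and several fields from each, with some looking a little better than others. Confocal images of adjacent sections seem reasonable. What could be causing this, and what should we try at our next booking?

My best bet is background and overlapping blinks, because heart is autofluorescent and packed with labelled mitochondria above and below focus. Bring 5 to 10 µm sections cut onto coverslips, a no-primary control and your cells, then compare raw frames in this order.

1. High background or crowded spots would confirm that suspicion. Use the thin sections, narrow and incline the illumination, and wait at full 647 nm power for isolated blinks before recording, with 405 nm off initially. If the control is bright even without secondary, try fresh 0.1% sodium borohydride for 10 minutes before staining.

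2. Broad or lopsided spots that worsen with depth suggest aberrations. Automatic correction can fail on high background, so compare it on and off, optimise on a nearby bead and use a depth-matched calibration.

3. Sharp, sparse blinks with patchy outlines suggest poor labelling or preservation. Fix promptly, cryoprotect in 30% sucrose and incubate the primary overnight. If it is a mouse antibody, the secondary also binds endogenous IgG, so use a rabbit primary or Fab blocking.

4. Dim blinks in the cells too implicate the buffer. Make it fresh at pH 8 and seal the chamber.

Even good data may not separate touching outer membranes. If thin sections still disappoint, Tokuyasu cryosections of about 200 nm remove nearly all the out-of-focus light.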